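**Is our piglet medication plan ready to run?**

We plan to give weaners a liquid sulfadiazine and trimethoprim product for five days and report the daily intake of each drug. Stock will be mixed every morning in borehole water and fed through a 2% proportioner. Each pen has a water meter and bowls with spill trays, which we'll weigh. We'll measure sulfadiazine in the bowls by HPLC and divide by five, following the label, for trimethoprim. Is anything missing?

**Best answer**

Most people would ask about piglets wasting water, but your weighed trays account for that. I'd look at the step where one compound's measurement stands in for another's, after both have been mixed into a strong aqueous stock and sent down a pipe.

A label gives the proportions in the bottle. Once water dilutes the solvent, each ingredient stays dissolved or comes out according to its own properties, so the more soluble one can finish the journey while its partner stays behind.

Your stock must be fifty times drinking strength, and trimethoprim dissolves poorly in water. If it drops out, good sulfadiazine readings will have you reporting a dose the piglets never swallowed. In lamb drinking systems, trimethoprim can arrive at about 5% of target while sulfadimethoxine is near target, probably through precipitation. This can happen with fresh, uniform-looking stock even when organic diluent has been added. For your product and plumbing it is only a suspicion, but looking in the tank won't settle it.

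Before you start, arrange a separate assay for each drug where the pigs drink. Sample the stock and several bowls before each renewal and about 1, 4, 8 and 12 hours afterwards, and divide each result by its target. If both drugs are low early, the lines are probably still filling. If one stays low, it is being lost selectively, and comparing stock with bowls should show where. Calculate each drug's dose from its own bowl concentrations and the water drunk in each interval.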